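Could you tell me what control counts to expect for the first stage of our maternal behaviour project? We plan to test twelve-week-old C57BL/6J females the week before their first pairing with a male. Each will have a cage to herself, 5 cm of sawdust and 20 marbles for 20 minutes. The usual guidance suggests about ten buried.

A maternal project makes me check whose behaviour that guidance describes, since a norm misleads when subjects differ from its source in something that drives the measurement. For burying, nursing a litter is such a difference. Dams with pups cover about one marble wherever they are tested, and need separating before a decrease can be seen. Their response to citalopram can't be inferred from nonlactating mice either.

Your females, however, will never have mated. They are nonlactating mice tested alone, exactly the sort that the guidance describes. Expect somewhere around half the marbles, with the ordinary variation between animals and laboratories. Run your standard session as planned, and count those at least two-thirds covered.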